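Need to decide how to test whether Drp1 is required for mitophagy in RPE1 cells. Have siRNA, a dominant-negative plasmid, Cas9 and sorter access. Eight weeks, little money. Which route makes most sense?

I'd make Cas9 knockout pools. Drp1 loss is generally tolerated in culture, and normal mitophagy after siRNA could simply reflect residual protein.

1. In weeks 1 to 3, deliver two guides separately against early shared DNM1L exons, alongside a control guide. Electroporate Cas9 protein, or transfect a Cas9-GFP plasmid and sort at 48 hours. Avoid puromycin, since many hTERT-RPE1 stocks are resistant. Sort some single cells as a backup.
2. In week 4, confirm loss by western and look for hyperfused mitochondria. Freeze stocks early, because unedited cells can take over.
3. In weeks 5 to 8, run three mitophagy experiments by flow with mt-Keima or mito-QC, using bafilomycin to set the gate. Rescue any defect with wild-type Drp1.

Get the reporter working while you edit. RPE1 cells have little or no Parkin, so express it if you use oligomycin and antimycin (1 µM each). For Parkin-independent mitophagy, use 1 mM deferiprone for 24 hours. Include several time points, such as 2, 4 and 8 hours with Parkin, because Drp1 loss may only slow the process.

If editing hasn't worked by week 4, switch to two separate siRNAs at 10 to 20 nM for 72 hours. Keep the dominant negative as supporting evidence, since its effect varies with expression.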